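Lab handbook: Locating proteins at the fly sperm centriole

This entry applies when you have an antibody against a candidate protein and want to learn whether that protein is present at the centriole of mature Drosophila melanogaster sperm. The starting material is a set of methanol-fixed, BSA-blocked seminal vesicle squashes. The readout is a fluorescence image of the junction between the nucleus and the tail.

1. Leave the shared goat and donkey secondaries in the freezer. Most of these IgGs stain this junction without any primary, close enough to the centriole to pass a colocalization test.
2. Detect mammalian primaries with alpaca VHH or chicken IgY conjugates, which appear to spare the site. For chicken primaries, use direct labeling or an anti-IgY VHH, because goat anti-chicken is still IgG.
3. Always prepare a secondary-only slide of mature sperm, or a matched nonimmune IgY slide for direct labeling. Earlier stages can be deceptively clean, and experience with the alternative reagents is limited.
4. Apply the fluorescent reagent overnight at 4 °C. Wash three times for five minutes in PBS with 0.1% Triton X-100, then three times in PBS, to remove unbound reagent. Counterstain DNA and mount.
5. Image all slides identically, and accept only a reagent and dilution that leave the control junction empty. The mechanism is unknown, so do not count on serum blocking or Fab fragments instead.
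6. Pair mammalian primaries with matched nonimmune IgG, since they might stick too. Verify positives with target-free sperm or a fluorescent fusion.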